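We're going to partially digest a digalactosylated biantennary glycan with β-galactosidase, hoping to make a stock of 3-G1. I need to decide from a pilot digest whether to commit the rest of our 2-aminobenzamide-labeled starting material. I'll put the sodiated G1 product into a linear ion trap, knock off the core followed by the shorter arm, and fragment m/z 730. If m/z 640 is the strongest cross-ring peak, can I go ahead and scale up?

That observation would not be enough, because the isomer you don't want gives it too. With your sequence, 6-G1 loses its 3-arm last and produces m/z 670, 640 and 610 in proportions of roughly 4:6:1. You could spend the whole supply making the wrong compound.

Look for a much larger margin: m/z 640, the 90 Da loss, should be at least five times each of the other two. Then repeat the pilot measurement with the shorter arm removed ahead of the core. If that margin holds both times, you have 3-G1. If a 4:6:1 pattern turns into about 5:3.5:1, you have 6-G1. Remember that this ion reports the arm that kept its galactose, so 6-G1 means the enzyme trimmed the 3-arm and these digestion conditions won't suit you.

For spectra fitting neither outcome, check for fragments sharing the selected mass and measure standards of both isomers before blaming an unselective enzyme. Commit the remaining material when you see the fivefold margin in both orders.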